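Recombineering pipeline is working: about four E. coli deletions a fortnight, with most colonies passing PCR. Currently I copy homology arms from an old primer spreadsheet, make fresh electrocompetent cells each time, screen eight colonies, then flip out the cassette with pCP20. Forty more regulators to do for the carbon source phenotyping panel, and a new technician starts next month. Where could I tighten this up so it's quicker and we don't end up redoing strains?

Replace the spreadsheet first, since a wrong arm can give a convincing deletion of the wrong thing. Script all forty designs against your strain's current genome annotation, with 50-base arms, sparing overlapping genes and neighbouring promoters and ribosome binding sites on both strands. If you use K-12, P1 transduction from verified Keio mutants may be quicker still. Map their construction primers first, and your own old ones, because a deletion that clips an adjacent target gene can mimic a regulatory phenotype. Rebuild any that do with narrower boundaries.

Freeze one large batch of induced electrocompetent cells in 10% glycerol at -80 °C, test an aliquot, and work in sets of eight to twelve genes. Screen four colonies each, checking both junctions and loss of the gene.

Flip out cassettes only where polarity or marker reuse matters, then sequence the scar and confirm plasmid loss. Freeze and phenotype two independent isolates to expose secondary mutations.

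Have the technician learn on a deletion you've already made, using a one-page protocol and shared strain log.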